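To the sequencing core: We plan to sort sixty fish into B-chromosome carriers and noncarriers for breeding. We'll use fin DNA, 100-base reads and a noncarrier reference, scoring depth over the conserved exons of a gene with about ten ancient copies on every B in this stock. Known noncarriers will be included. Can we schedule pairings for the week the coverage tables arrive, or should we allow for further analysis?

Your assay recognises old copies by similarity to a single version, so altered portions may be invisible. Microscopists face this when a stain for the protein TEX14 finds mature germ-cell bridges but overlooks many new ones. Your copies' introns may well fail to align, leaving complete genes looking like retrocopies. A claim about their origin would need structural evidence, such as long reads with both genomic and splice-aware alignment.

You are asking only which fish have extra exons, though, and either structure supplies those. Lost intronic reads cannot turn a carrier into a noncarrier. We'll normalise each sample to its genome-wide mean and divide exon depth by the control value. Ten extra copies should give a ratio near six, against one for noncarriers. Book the pairings for that week.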